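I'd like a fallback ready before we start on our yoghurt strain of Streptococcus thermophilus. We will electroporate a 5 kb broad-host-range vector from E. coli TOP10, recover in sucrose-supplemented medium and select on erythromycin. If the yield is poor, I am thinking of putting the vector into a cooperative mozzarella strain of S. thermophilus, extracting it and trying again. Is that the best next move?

Your fallback relies on a stand-in to prepare DNA for defences that it may not share. Protection against restriction depends on methyl groups sitting at exactly the sequences that the recipient recognises, and relatedness does not ensure this. Groups placed elsewhere need not be harmless either, probably because certain nucleases cut only modified DNA.

The mozzarella strain could therefore send the vector out with the yoghurt strain's sites still exposed and some extra targets attached. A second failure would look like evidence that you had dealt with restriction and must search elsewhere. Meanwhile, you would never have tried unmarked DNA, since TOP10 methylates plasmids too.

My caution comes from bifidobacteria, where passage through a same-species strain can leave plasmid worse off than having no methylation. There, one uses dam⁻ dcm⁻ E. coli unless the donor comes from the recipient itself or is a confirmed match. How often the penalty occurs is unsettled, and it needs checking in your species.

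Make a dam⁻ dcm⁻ preparation first. If you also make the mozzarella one, compare equal masses in triplicate on a single batch of yoghurt cells, with a no-DNA control. Work out colonies per microgram, correcting for the fraction plated, and accept the extra passage only if it outperforms the unmethylated vector.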